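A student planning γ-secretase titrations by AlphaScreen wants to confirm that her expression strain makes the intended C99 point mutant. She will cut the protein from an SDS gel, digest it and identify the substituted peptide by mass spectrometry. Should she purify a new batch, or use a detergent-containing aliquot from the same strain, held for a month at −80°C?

Detergent interference is the obvious concern, but the gel step and routine band washing remove it. The month of storage takes more thought, because a waiting protein may change its physical state. In AlphaScreen titrations, frozen C99 can distort low-substrate points, probably because aggregates bridge the beads, so those curves require freshly purified substrate.

To mislead, though, aggregation needs a measurement that responds to how molecules are grouped. Her question concerns their amino acid sequence. The aliquot may well contain aggregates, but clumping cannot turn the wild-type protein into the mutant, or the reverse. A new purification would take longer and identify the same peptide. She should thaw the aliquot, run the gel and submit the band.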